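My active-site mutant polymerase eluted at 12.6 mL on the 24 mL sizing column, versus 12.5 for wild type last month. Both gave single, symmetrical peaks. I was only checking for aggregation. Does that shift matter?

No, a 0.1 mL shift doesn't matter here. It is well within normal variation for runs a month apart on a 24 mL column, and small differences in injection volume, buffer or the column bed can easily account for it.

Aggregation would show up as an earlier peak or a leading shoulder, with large aggregates at the void volume, usually around 8 mL. A single, symmetrical peak at essentially the wild-type position is the result you wanted, so there's no need to rerun either protein. Pool the peak fractions and carry on with your assays.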